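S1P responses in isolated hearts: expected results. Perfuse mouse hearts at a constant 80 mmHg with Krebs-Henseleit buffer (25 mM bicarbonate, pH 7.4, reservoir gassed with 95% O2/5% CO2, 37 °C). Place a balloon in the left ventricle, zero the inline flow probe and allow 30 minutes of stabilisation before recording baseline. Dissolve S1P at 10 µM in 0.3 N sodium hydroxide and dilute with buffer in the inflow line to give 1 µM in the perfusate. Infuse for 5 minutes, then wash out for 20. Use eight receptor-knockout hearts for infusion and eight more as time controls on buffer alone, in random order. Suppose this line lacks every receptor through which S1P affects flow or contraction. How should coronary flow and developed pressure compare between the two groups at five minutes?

With no relevant receptors, I'd expect S1P itself to do nothing, but I need to check what arrives with it. Going from 10 µM to 1 µM is only a tenfold dilution, so the perfusate receives 30 mM sodium hydroxide. Can the buffer absorb that? After mixing, I have about 22.5 mM bicarbonate, 1 mM dissolved CO2 and 1 mM phosphate, which together neutralise roughly 26 mM hydroxide. That capacity is exhausted, and I estimate a pH around 11. Gassing the reservoir cannot help, because the alkali enters downstream.

A shift of a few tenths of a pH unit already affects coronary tone and contraction. This one would injure the tissue and precipitate calcium and magnesium salts, lowering free calcium and potentially blocking small vessels. The controls receive none of it.

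At five minutes, I therefore expect coronary flow and developed pressure to be far below the stable time controls, probably with arrhythmia, contracture or arrest and poor recovery on washout. That would be alkali injury, easily mistaken for a receptor-independent S1P effect. I'd use a 10 mM stock, leaving only 30 µM hydroxide, or prepare S1P in neutral buffer with fatty-acid-free albumin. I'd also give controls matched vehicle and check pH at the cannula. The groups should then be indistinguishable.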